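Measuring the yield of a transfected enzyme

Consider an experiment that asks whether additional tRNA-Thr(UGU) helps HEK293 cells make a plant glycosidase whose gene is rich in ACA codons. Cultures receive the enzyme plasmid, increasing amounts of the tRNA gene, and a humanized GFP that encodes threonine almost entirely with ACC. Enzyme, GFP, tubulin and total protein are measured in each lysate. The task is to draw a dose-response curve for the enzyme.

The GFP is translated in the same cells whose scarce tRNA is being replenished. Its ACC codons do not protect it, because tRNA-Thr(UGU) can increase optimized GFP output despite conventional pairing rules. An enzyme-to-GFP ratio would therefore shrink the response by whatever factor GFP rises.

Instead, express the enzyme signal per unit of total protein, or per tubulin once tubulin proves stable against total protein. Divide by the equivalent value without added tRNA, and average independent transfections. Plot GFP the same way, as an outcome in its own right. Other tRNAs and cell lines need their own tests.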